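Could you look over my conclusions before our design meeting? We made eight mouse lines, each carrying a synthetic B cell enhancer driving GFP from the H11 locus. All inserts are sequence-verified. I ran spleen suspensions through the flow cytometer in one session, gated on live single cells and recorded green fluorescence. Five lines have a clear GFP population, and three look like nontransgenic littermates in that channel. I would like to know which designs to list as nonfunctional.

Listing those three as nonfunctional could discard working enhancers and conceal a B cell defect. A spleen whose B cells are missing or altered can give the same GFP histogram as one with a silent enhancer. The common locus, correct sequences and five bright lines cannot separate these explanations, and collecting more events will not help.

Rerun each dark line with an antibody against CD19, using a fluorophore well separated from GFP. Include age-matched mice from a bright line and nontransgenic littermates to establish normal staining and B cell numbers.

GFP in CD19-positive cells shows activity. A normal CD19 population without GFP supports "no detectable activity at this age." If CD19 is missing too, enter the line as inconclusive. Confirm that the same antibody mix stained your controls, then try a second marker such as B220 and an independent founder. Missing CD19 alone proves neither that cells died nor that your construct was responsible.

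At the meeting, present all three categories with mouse counts, and calculate success out of all eight lines.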